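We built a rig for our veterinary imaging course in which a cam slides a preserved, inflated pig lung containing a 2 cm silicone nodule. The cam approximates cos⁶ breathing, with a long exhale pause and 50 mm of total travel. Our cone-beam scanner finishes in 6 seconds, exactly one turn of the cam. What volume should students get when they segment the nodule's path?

Expect about 5 cc, although the path fills about 20 cc. One cycle gives too few views of the inhale positions, so students will mostly segment the nodule at exhale. This sets in suddenly. A 2 cm target shows its whole path up to 10 mm from center, but from 15 mm it yields roughly 1.2 × πd³/6, where d is its diameter. Yours moves 25 mm from center, so do not label that contour the motion envelope. These limits come from one phantom setup, so check yours with smaller cams and 60-second scans.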